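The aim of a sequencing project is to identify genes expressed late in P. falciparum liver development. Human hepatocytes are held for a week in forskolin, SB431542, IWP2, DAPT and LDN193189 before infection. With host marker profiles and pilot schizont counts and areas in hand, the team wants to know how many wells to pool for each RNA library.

Parasite RNA per well is roughly schizont number multiplied by RNA per schizont, so pooling depends on both. Host differentiation predicts neither term. This cocktail probably lowers counts and size, although SB431542, DAPT and IWP2 each help alone, so individual gains cannot be multiplied together either. It follows that each medium needs its own parasite measurement. Test additives singly in serum-free Williams' E plus B27, holding donor and sporozoite batch constant. Include the cocktail, since evidence on it is thin. Accept only mixtures that exceed both the base and their strongest ingredient, and then calculate pooling.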